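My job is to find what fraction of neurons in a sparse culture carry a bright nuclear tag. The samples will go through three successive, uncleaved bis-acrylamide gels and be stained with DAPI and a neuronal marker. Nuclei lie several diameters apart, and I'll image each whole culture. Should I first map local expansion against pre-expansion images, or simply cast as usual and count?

Biased choice of fields would be the standard concern, but I'm imaging everything.

Growing one network within another does make me pause, because leftover reactive sites can couple the two. In these gels, dangling vinyl groups from bis can enter the next polymerization, probably making expansion smaller or less even. For fine structural work, that's the reason to consume them between castings with APS and TEMED in monomer-free water.

Such coupling may well occur here. To mislead me, though, it would have to change something I'm recording, and I record no lengths, shapes or densities. A tagged nucleus is still tagged at 12-fold or 16-fold, and modest distortion won't merge nuclei so far apart. Both numerator and denominator stay the same.

I'll take the second route, casting the gels as usual with no quench or distortion map, and divide tagged neurons by total neurons.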